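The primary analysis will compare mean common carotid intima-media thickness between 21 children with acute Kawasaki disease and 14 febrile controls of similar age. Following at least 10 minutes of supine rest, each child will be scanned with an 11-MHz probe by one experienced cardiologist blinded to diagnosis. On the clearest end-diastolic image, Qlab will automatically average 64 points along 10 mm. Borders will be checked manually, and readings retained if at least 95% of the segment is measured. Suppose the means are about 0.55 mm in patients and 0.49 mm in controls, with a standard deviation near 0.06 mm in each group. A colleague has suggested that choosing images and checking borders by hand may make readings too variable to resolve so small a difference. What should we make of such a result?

I first ask where the variability from choosing images and checking borders would appear. It is already inside the 0.06 mm standard deviation, together with the real differences between children. The standard error of the difference is 0.06 times the square root of (1/21 + 1/14), or about 0.021 mm. A gap of 0.06 mm then gives t near 2.9 and p near 0.007. The spread would have to be about 0.085 mm to lose conventional significance. Nor does pixel size set a hard limit, since averaging along the wall and across children can locate a mean more finely than one pixel.

What would matter more is an error that differs between groups. The probe, operator, software, rest period and cardiac phase are shared, so a general tendency to place borders too wide should cancel. Ages are similar and both groups are febrile, which limits differences in growth, heart rate and hydration. Children with Kawasaki disease can be especially irritable, and movement could blur their images, but selecting a clear frame and requiring 95% coverage restrict that. Poor images would have to add more than a tenth to the measured thickness, on average and in one group only, to explain the result.

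I also wonder whether a rash or red eyes could reveal the diagnosis to the cardiologist. That is possible, but the software does most of the border placement, and frame choice or occasional corrections seem unlikely to produce a consistent 0.06 mm shift.

I'd take the result as good evidence that the carotid intima-media is thicker in acute Kawasaki disease than in these febrile controls, by about 0.06 mm, with a 95% confidence interval of roughly 0.02 to 0.10 mm. The colleague's concern doesn't overturn it. The size remains imprecise, and the comparison doesn't establish lasting damage or a useful test for individual children.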